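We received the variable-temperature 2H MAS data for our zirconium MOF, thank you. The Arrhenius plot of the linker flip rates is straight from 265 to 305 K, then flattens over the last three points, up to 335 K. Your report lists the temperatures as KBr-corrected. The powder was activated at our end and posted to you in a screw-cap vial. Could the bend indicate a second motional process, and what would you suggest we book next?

A second process is possible, but I would not conclude that from this bend. An independent, parallel motion normally makes an Arrhenius plot steeper at high temperature, because the faster pathway dominates.

The likeliest explanation is that the flips are approaching the fast limit. Above roughly 10 million per second, the sideband pattern changes little with rate, so fitted values level off. The quickest check needs no instrument time: overlay the top three spectra and simulate them with rates ten times higher. If the fits are equally good, treat those points as lower limits and quote the activation energy for 265 to 305 K only.

Next is a change in water content. A screw-cap vial will not reliably keep an activated zirconium MOF dry, and water that leaves or redistributes on heating alters the barrier during the series. Proton spectra before and after heating, together with a repeat deuterium spectrum at 285 K, would reveal this. Thermogravimetry on any leftover powder would also show the uptake.

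The sample could also have been cooler than reported at the top end, particularly if the KBr correction was extrapolated or measured under different gas flows. We should check that against the calibration record, including whether it used the bromine shift or T1. The T1 relation is calibrated only to about 296 K and is insensitive in your range, so it can misjudge the temperature span and hence the activation energy. This may not affect our probe, so we should test it before you quote a value.

I would book about two days on reactivated material. Use your usual activation procedure, then pack the rotor in a glovebox with sealing caps, or send the powder in a flame-sealed ampoule. We would run 265 to 335 K in 10 K steps, allowing 15 minutes to equilibrate, and repeat two points on cooling. A separated plug of KBr would give the temperature in the same rotor. We would measure both its shift and T1, and check them against a sealed methanol rotor up to 330 K at the same spinning rate and gas flows. Add deuterium T1 measurements from 295 K upwards, since relaxation remains sensitive to rates beyond the lineshape limit.

If the bend survives in dry material and the relaxation data support it, book static quadrupolar echo spectra over a wider temperature range. These are better for distinguishing flips from growing librations or several linker populations.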